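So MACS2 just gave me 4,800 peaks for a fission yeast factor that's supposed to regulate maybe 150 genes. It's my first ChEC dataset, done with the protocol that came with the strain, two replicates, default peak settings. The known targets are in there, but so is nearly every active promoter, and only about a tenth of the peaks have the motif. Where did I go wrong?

You've probably done nothing wrong at the bench. MNase cuts accessible DNA even when its fusion partner isn't bound there, and active promoters are the most accessible places in the genome. Without a matched control, MACS2 calls them all as peaks, and they reproduce well between replicates.

You don't mention a free MNase control, so that's the first thing I'd add. Use nuclear-localized MNase expressed at a similar level, ideally from your factor's promoter, and process it identically. An untagged or no-calcium sample can't substitute, because neither measures accessibility. Count cuts in your candidate peaks for both strains, preferably with three replicates, and use DESeq2 to keep sites enriched over the control. Twofold enrichment at 5% FDR is a reasonable start.

Overdigestion may be adding to it, since the inherited timing may not suit your conditions. Try 0, 15, 30 and 60 seconds and five minutes. True sites generally appear early, while other promoters catch up later, so use the earliest time that gives clear signal at known targets, often about 30 seconds. Validate late peaks with poor motifs independently before counting them as binding sites. Some may be nonspecific cuts in open chromatin beside a real site, which free MNase wouldn't rule out.

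The default settings also deserve a change, because the information in ChEC lies at the fragment ends. Supply both mates as individual reads in BED format and try --nomodel --shift -25 --extsize 50 --keep-dup all -g 1.2e7. The default genome size is human, and default duplicate removal discards real repeated cuts.

You can learn a lot from your existing data today. Rank the peaks shared by both replicates by strength, and plot motif frequency down the list. If motifs and known targets concentrate at the top, with cuts flanking a protected motif, you have specific signal over background. If they don't, check that the tagged factor is functional and active in your growth conditions, and test a few sites by ChIP-qPCR. Don't tune the cutoff to reach 150, though, as factors commonly bind more genes than they measurably regulate.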